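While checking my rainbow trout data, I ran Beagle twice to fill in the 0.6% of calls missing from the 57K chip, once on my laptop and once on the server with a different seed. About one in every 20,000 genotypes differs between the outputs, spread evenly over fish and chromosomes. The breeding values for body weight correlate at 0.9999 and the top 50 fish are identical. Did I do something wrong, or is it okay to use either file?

You did nothing wrong, and either file is fine. Beagle uses random sampling when it phases haplotypes, so a different seed can tip an uncertain call the other way.

Since Beagle was only filling in 0.6% of the genotypes, one difference in 20,000 overall means that the runs agree on about 99.2% of the filled calls. The even spread gives no hint of a problem fish or chromosome, and your breeding values and top 50 show that the differences don't affect selection.

Pick one file, say the server one if that's where future runs will happen, and use it for everything downstream. Save the log with it so that you have the Beagle version, seed and thread count for repeating the run, and carry on with your analysis.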